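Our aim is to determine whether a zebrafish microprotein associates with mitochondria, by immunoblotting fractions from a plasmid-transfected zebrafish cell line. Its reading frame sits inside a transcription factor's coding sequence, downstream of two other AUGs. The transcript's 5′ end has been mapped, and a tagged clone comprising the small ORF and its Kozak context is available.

Before fractionating, we will compare that clone with two carrying the complete native leader, one retaining and one lacking its upstream AUGs. A Kozak context alone can let ribosomes slip past, leaving nothing detectable, whereas distant native sequence can boost expression despite competing starts. Because this is not established in fish, protein and mRNA measurements will decide which construct proceeds. Selection will use DNA transfection, since RNA delivery may understate the gain and cell-free translation may invert it. A blank lane from the short clone alone will not be scored as instability.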